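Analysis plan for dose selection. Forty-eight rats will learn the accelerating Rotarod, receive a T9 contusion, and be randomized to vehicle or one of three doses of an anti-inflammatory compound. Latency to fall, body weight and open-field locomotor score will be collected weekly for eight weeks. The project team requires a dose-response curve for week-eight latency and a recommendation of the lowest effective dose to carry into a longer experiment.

The curve will be fitted to attempted trials. Even well-trained rats may decline to hold on after injury. If a fraction p refuse regardless of ability and receive zeros, dose differences shrink to (1 − p) of their size while scatter grows, so a useful dose could be rejected.

1. An attempt is defined in advance as grasping with the forepaws and trying to stay on. A blinded operator will record this before latency, and a second blinded rater will check the video.
2. Attempts receive their latency, including 0 s when the rat cannot support itself.
3. A rat that does not grasp, releases without effort or jumps will be rested, checked for pain, illness and cage-lid grip, and retried twice. Persistent non-attempts will be coded as refusals, with latency blank.
4. Session means will include inability zeros. Sessions without attempts will be missing.
5. Refusals will be tabulated by dose and week. Because they may reflect impairment, the curve will be refitted with refusals as zeros, and any change in the recommended dose reported.

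The grasp criterion is unvalidated. Open-field scoring will remain primary unless a pilot shows good participation.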